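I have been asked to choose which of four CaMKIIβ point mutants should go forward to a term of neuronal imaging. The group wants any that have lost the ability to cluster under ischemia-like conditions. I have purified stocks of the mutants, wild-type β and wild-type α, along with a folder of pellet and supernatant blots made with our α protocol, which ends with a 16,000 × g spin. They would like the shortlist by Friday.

Ordinarily I would rank the mutants from those blots, but induced β clusters largely stay suspended at 16,000 × g, probably because they are smaller or looser than α clusters. A perfectly competent mutant could look defective, and no rescaling will recover material that never pelleted. The shortlist needs new spins.

I will pre-clear each stock at 100,000 × g for 45 min at 4 °C. Then I will induce 0.5 µM kinase for 5 min at room temperature with Ca²⁺/calmodulin and Mg²⁺/ADP in low-salt buffer at pH 6.4, beside non-induced EGTA controls at pH 7.4. The decisive change is collecting the clusters at 100,000 × g for 30 min at 4 °C.

For each protein I will compare pellet/(pellet + supernatant) with its own control, which accounts for free holoenzyme coming down. Wild-type β must show an increase before I call any mutant defective. I will also run parallel reactions at 16,000 × g, including α. A mutant that responds only at the higher force still clusters, so it stays off the shortlist.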